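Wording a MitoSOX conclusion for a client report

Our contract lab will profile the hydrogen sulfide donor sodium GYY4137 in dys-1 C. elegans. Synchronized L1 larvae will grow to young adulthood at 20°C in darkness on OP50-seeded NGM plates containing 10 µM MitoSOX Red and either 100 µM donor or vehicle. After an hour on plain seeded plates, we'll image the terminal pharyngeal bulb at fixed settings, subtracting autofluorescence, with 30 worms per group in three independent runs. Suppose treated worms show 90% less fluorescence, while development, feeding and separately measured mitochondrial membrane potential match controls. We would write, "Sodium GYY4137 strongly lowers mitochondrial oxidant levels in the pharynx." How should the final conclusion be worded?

It helps to ask first where most of the dye spends its time. A 10 mL plate holds about 100 nanomoles of MitoSOX, while a few hundred worms together occupy around a microliter. Nearly all the dye therefore sits outside the animals for two to three days, alongside air, bacteria and, on treated plates, a tenfold excess of a reduced sulfur compound.

MitoSOX slowly oxidizes without any help from a worm, and its fluorescent products remain positively charged, so mitochondria can collect them. If just 1% oxidized on the plate, that would supply 100 nM of ready-made fluorescent dye, which mitochondria could concentrate a hundredfold or more. Uptake by worms is inefficient, but this could still be much of the control signal. The donor releases sulfide slowly, yet even a few percent release amounts to several micromolar in total. If donor or sulfide slowed oxidation on the plate, or depleted usable dye, treated worms would look dim with their own oxidants unchanged.

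Now consider what the controls cover. Matching development rules out younger, smaller pharynxes. Matching feeding and membrane potential argue against differences in swallowing or accumulating dye. Darkness limits light-driven oxidation, subtraction handles autofluorescence, and the hour on plain plates clears the gut lumen. None of these shows that both groups were offered the same dye mixture. Likewise, ninety worms per group make chance an unlikely explanation, but plate chemistry would repeat faithfully in every run.

Write: "Sodium GYY4137 reduced MitoSOX Red fluorescence in the terminal pharyngeal bulb by 90%, without detectable changes in development, feeding or mitochondrial membrane potential. Because donor and probe shared the plates, altered probe chemistry outside the worms may contribute, so lower mitochondrial oxidant levels are not established." I would trust the fluorescence difference. Interference is a credible risk, though unproven.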